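Someone glancing at a whole-cell readout from a fluorescent voltage sensor might wrongly call the cell depolarized. Voltage is inferred from a ratio of two signals, and internal compartments, probably because they are acidic, add to the denominator without sensing voltage. Only surface pixels should count.

A microbiologist can slip in the same way by attributing all the Congo red that pellets with bacteria to their polysaccharide. Gentamicin in the medium can bring dye down too. The chemistry differs, but in both cases a bystander's contribution is assigned to the target.

**Exercise**

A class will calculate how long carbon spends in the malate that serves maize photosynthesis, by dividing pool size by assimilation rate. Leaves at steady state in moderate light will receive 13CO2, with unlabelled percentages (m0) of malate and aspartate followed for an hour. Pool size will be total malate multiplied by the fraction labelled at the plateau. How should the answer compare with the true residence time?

**Solution**

The pool is defined by a signal that anything labelled within an hour can join. Such inclusive measures run high, especially when the intended component is a minor one.

Photosynthetic malate labels within seconds, while other malate probably labels over minutes. The latter corresponds to the glowing compartments and precipitated dye. The residence time may therefore come out too long, making the shuttle look sluggish. It could be out by twofold or more, but laboratories disagree, and sometimes the error may be slight.

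Call the plateau an upper bound, however reproducible it is. An extract has no pixels to select, so select by time. Quench replicates at 0, 5, 10 and 20 s, and regress each sample's malate m0 on its aspartate m0. Because nearly all aspartate is photosynthetic, the intercept estimates the malate left unlabelled once the fast pool is fully labelled. Take 100 minus that intercept as the active percentage, calculate residence time both ways, and report the difference.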